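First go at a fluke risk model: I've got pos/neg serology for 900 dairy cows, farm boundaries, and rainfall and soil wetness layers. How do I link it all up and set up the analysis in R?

I'd fit a mixed logistic regression with one row per cow and a random intercept for farm. Cows on a farm share the same environmental values, so your effective sample size for rainfall and wetness is closer to the number of farms than to 900.

Read the boundaries with sf::st_read() and the layers with terra::rast(). Repair the polygons with st_make_valid(), merge parcels to one feature per farm, and use st_transform() to match each raster's coordinate system. Then farms$rain <- exactextractr::exact_extract(rain, farms, "mean") gives a value per farm. For wetness, the proportion of poorly drained land is often more useful than the mean, because snails live in the wet patches. Use grazed land only if you can, including heifer and dry cow fields away from the farm, and grazing-season rainfall, roughly May to October in northern Europe. Untreated cows infected as heifers can probably stay positive for years, so average rainfall over the last three or so seasons and compare the fit with the last season alone. For the same reason, don't read the predictions as current risk on the milkers' pasture.

Attach these values to the cows with dplyr::left_join() by farm ID, checking for mismatches with anti_join(). Standardise the predictors, then fit lme4::glmer(pos ~ rain_z + wet_z + (1 | farm_id), family = binomial, data = dat). Add age, sampling season and treatment history if you have them, allowing roughly ten farms per farm-level predictor. If rainfall and wetness are strongly correlated, fit them separately. With fewer than about 15 farms, I'd use brms with weakly informative priors and treat the results as exploratory.

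Check the fit with DHARMa, aggregating residuals by farm before testing for spatial autocorrelation. If neighbours remain similar, move to mgcv::gam() with a smooth of the farm coordinates and a farm random effect. That also handles curved relationships.

Validate by holding out whole farms and predicting with re.form = NA, then look at calibration as well as AUC. Splitting cows at random puts herd mates in both sets and makes the model look much better than it will be on a new farm.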